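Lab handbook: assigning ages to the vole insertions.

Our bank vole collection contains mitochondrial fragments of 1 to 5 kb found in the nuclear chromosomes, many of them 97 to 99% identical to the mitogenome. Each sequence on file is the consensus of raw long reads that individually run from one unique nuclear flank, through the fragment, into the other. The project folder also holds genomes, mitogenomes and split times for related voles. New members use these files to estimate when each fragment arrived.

Every read behind these sequences spans both nuclear flanks, so the interior bases come from the chromosome. Falsely high identity is a concern when an assembler or polisher can mix true mitochondrial reads into an insertion. Those reads cannot enter these consensuses, so accept the identities and proceed normally.

1. Align each fragment to the mitogenome joined to a second copy of itself, because the molecule is circular.

2. Keep alignments above 150 bp and drop the control region, because short or rapidly changing sequence dates poorly.

3. Inspect the locus in several related genomes to bound its age. Sharing places it before a split, and directly joined flanks suggest that it came later.

4. Reconstruct the voles' ancestral mitogenome, of age T. At positions that have since changed, calculate the proportion f where the fragment matches modern mtDNA. Take (1 − f) × T as the age, since later arrivals carry more modern bases. This applies above 80% identity and below roughly 10 million years.

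5. Record a range after checking the bounds and a mitochondrial tree, because single estimates are imprecise.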